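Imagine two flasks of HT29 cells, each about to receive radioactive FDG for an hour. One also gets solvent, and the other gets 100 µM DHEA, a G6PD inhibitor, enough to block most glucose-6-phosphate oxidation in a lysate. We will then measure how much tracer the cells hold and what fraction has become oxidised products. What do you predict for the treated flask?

The quick answer, "less oxidised product", gets the sign wrong. Expect uptake and the oxidised fraction to climb, as they also do with G6PDi-1. Inhibition in a lysate fed the natural substrate need not predict what living cells do with a tracer. G6PD still contributes: without drugs, its knockdown shrinks that fraction, while H6PD knockdown hardly matters. Findings vary between laboratories, so compare each inhibitor with solvent in your own intact, FDG-labelled cells. Then, to identify the enzyme, knock down each candidate separately, confirm by immunoblot, and follow that result.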